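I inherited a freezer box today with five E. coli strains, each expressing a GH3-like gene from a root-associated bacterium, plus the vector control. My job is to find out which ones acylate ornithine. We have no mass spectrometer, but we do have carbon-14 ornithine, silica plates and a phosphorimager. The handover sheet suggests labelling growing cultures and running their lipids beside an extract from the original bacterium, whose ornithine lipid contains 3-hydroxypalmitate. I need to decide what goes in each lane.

What would a blank lane from labelled cultures tell me? It would say little, because these enzymes can be active without making anything detectable inside E. coli. Changing the detector doesn't supply missing substrate. I'll label lysates first.

I need two lanes per strain, one for palmitate and one for 3-hydroxypalmitate. Copying the native lipid alone might leave a spot too faint to notice where palmitate would give a clear one. That expectation comes from a single enzyme, so I'll keep both.

I'll dry each acid (10 µL, 200 mM) with Triton X-100 (100 µL, 0.1%) and sonicate it in Tris for 20 minutes. My 200 µL mixtures will hold 100 µL extract at around 1.5 mg/mL, 35 µM labelled ornithine, 5–10 mM ATP, 10 mM MgCl₂ and 50 mM Tris at pH 8. They get 30–60 minutes at 30°C before Bligh–Dyer extraction and spotting.

The monoacyl product needn't migrate with the mature reference, so I'll inspect whole lanes. I want a spot that the vector control lacks and that fades without ATP, magnesium or fatty acid.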